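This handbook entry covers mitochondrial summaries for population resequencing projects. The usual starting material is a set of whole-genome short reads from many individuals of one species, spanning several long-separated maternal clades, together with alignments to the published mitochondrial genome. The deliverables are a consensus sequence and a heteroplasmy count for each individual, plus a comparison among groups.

The published genome belongs to just one of those clades. Expect the others to show extra mixed sites, even in deep, strictly filtered data.

1. Assign clades from a coding-region tree without rejecting high-count samples, because their counts may only reflect distance from the reference.
2. Obtain an intact reference near each clade's root, so that it represents the whole clade.
3. Align all samples to each reference separately. Identical settings isolate the reference's effect: use deduplicated, properly paired primary alignments, mapping quality above 30, minimum base quality 20, minimum depth five and minimum minor fraction 0.15.
4. Compare mixed and missing counts between references within each clade. This measures the bias, which may be smaller with shallow clades or when nuclear sequence is included.
5. Carry forward only each sample's own-clade alignment. This is the essential step, since the filters alone do not remove the inflation.
6. Now exclude counts above the upper quartile plus 1.5 interquartile ranges, by clade if distributions differ. Report heteroplasmy before and after, because exclusion trims the outcome itself.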